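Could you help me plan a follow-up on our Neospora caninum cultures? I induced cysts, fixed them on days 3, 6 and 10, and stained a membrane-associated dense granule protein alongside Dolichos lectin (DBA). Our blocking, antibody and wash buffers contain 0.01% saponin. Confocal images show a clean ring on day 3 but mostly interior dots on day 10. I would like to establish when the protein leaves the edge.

First check whether it leaves before you stain it. In Toxoplasma, continuous 0.01% saponin can strip GRA5 from mature cysts while largely sparing young ones, which mimics inward movement. Neospora may differ, so pilot days 3 and 10.

Fix for 10 minutes in 4% paraformaldehyde, quench with 0.1 M glycine, and prepare three coverslips per age.

1. To locate the protein, give one 10-minute pulse of 0.01% saponin. Wash it out and make every subsequent buffer detergent-free.
2. To reach young walls, block in 0.01% saponin for 30 minutes at room temperature and keep it throughout staining.
3. As an extraction control, repeat the second treatment with 0.2% Triton X-100 instead.

The companion coverslips matter because pulsed Toxoplasma cysts show no DBA staining at days 1 to 3. Select cysts by transmitted light and a bradyzoite marker.

For each age and treatment, divide ring-positive cysts by cysts imaged. If day-10 rings survive only the pulse, suspect extraction. The dots could be displaced or newly accessible protein, so they cannot date a migration.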